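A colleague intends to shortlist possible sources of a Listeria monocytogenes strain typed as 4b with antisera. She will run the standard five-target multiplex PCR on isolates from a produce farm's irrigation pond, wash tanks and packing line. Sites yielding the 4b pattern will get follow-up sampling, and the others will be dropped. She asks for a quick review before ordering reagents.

A hasty shortlist could drop the true source. Serotype 4b strains of sequence type (ST) 782, which occur in surface water, give a normal-looking 1/2b profile, as do some 1/2a strains. Their markers don't match their antigens, so rerunning the PCR, even in silico, won't expose them. The share of 1/2b profiles misread is unsettled. Accept those independently placed in an established 1/2b clone such as ST5. Type the rest with O and H antisera, or by core-genome multilocus sequence typing against serotyped references. Keep their sites on the shortlist until that is done.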